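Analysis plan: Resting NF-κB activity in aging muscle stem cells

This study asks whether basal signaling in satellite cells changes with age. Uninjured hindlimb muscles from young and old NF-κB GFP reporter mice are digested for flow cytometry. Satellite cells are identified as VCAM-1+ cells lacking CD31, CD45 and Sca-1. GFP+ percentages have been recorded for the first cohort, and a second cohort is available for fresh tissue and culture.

**Primary outcome.** The direction of change will be decided by endogenous readouts. We will measure phospho-p65 (Ser536) and Il6 and Nfkbia mRNA in fresh satellite cells, pooling animals where necessary. Digestion times will be matched because isolation itself activates these cells. Each mouse or independent pool will be one replicate.

**Rationale.** The GFP+ percentage could decline despite increased signaling. Low, persistent activity may be invisible to the reporter, while strongly activated cells may change identity and leave the satellite gate. For rare positives, an illustrative relation is:

Positive fraction ≈ detectable activation rate / (GFP loss rate + excess exit rate of activated cells).

The percentage will therefore be interpreted only after three checks.

1. **Compartment.** We will score GFP separately in satellite cells and, where recoverable, their committed progeny from the same animal. A relative shortage among satellite cells found only in old mice will be considered consistent with selective exit.
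2. **Inducibility.** Paired aliquots from each age will be cultured for eight hours with or without TNF, at a dose established in young cells. Weak induction in old cells will raise the possibility of reporter silencing or impaired signaling.
3. **Fate.** Equal numbers of sorted GFP+ and GFP− satellite cells from each age will be grown at clonal density, then replated in equal numbers. We will calculate deficit = 1 − (secondary colonies from GFP+ cells / secondary colonies from GFP− cells).

**Decision rules.** We will report declining signaling only if the endogenous measures decline. If they increase while the GFP+ percentage drops, we will report increased basal signaling. Intact induction together with a greater deficit in old cells will then count as support for loss of activated stem cells.

**Limitations.** The concern derives from blood stem cells in a single reporter line, and both mechanisms remain unproven. It may not apply if our reporter is more sensitive or satellite cells keep their markers when signaling. Demonstrating exit would require fate tracing.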